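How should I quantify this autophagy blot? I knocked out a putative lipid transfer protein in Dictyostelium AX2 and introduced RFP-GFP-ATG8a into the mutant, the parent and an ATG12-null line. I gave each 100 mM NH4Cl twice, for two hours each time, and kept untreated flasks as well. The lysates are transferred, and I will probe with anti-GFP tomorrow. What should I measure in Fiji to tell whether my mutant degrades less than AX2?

Measure the band near 54 kDa as your cleavage product, along with the intact reporter near 70 kDa. Under your conditions, ATG8a can be removed while RFP-GFP survives in one piece, and free GFP may never show up. If you borrow the 27 kDa readout from single-tag protocols, you could get roughly zero everywhere and miss a real phenotype.

Keep the membrane whole between 20 and 100 kDa, and check the predicted sizes against your plasmid map. In Fiji, box both bands on an unsaturated image, subtract local background and calculate:

Fraction cleaved = RFP-GFP / (RFP-GFP + intact reporter).

Use that as a relative score across the treated lanes. Your ATG12-null line should come out below AX2, although it may keep a faint product band. Do check this, since the pattern has only been established for one construct and treatment. Also confirm that the product reacts with anti-RFP and, if you can test it, lacks ATG8a. Should autophagy-dependent free GFP appear, include it in both numerator and denominator.

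For independent support, image live cells and calculate red-only puncta / (red-only + yellow puncta). That should shift in the same direction as the blot.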